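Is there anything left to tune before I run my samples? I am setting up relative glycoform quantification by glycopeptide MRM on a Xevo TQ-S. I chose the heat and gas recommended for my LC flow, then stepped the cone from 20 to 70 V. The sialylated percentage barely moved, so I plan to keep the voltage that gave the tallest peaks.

Yes, check the spray conditions. Heat and gas can strip sialic acid equally at every cone voltage, so your plateau could hide fragmentation. Measure a sialylated parent's area P and the coeluting area D of its form missing one sialic acid, keeping the native smaller form separated. Then vary desolvation temperature, desolvation gas and capillary voltage factorially, seeking minimal D/(D + P) with usable signal. Expect lower temperature and gas flow to help most. This behavior isn't established for every peptide, so check cone and offset against that ratio as well.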